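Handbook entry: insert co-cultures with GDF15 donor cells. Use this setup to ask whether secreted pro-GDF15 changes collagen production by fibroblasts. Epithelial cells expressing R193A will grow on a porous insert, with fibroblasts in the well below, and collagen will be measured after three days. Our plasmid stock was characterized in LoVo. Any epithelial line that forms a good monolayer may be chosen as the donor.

1. Express C-terminally tagged wild type and R193A in your chosen donor. Validation may not transfer: the mutant favors precursor in LoVo but leaves a mature-sized band in Caco-2.
2. Collect medium, because lysates can miss mature protein.
3. Probe both samples on one reducing blot for the tag, which ignores endogenous GDF15. Mature-sized bands in both mean incomplete blocking.
4. If so, first try scanning the entire precursor for arginine pairs two residues apart, meaning two residues lie between them. These are only candidate cuts.
5. For precursor-only claims, choose donors releasing negligible mature protein from R193A.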